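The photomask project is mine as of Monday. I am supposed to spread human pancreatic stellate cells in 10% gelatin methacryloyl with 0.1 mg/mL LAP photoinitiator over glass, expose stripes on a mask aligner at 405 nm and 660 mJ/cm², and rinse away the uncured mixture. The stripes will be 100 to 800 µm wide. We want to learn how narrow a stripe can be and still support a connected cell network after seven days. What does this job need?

Every cell I keep will come from an illuminated stripe, so every one will have met LAP and light together. That combination stops human pancreatic stellate cells from multiplying and kills many of them at this dose. I could easily call a stripe too narrow when its cells were simply dead. Halving the exposure is no sure escape, since even 330 mJ/cm² with this much LAP stops their growth without gel.

I therefore need the antioxidant N-acetylcysteine on the cells beforehand, at 5 mM in medium for two hours at 37 °C. Then I'll do three rinses in phosphate-buffered saline, harvest, mix at a million cells/mL, expose right away and return to normal medium. In unpatterned gels of this recipe, that improves survival and lets networks form within a week, with some cells still lost.

I can't assume an identical rescue on the aligner, so my widest stripes will also be made with unpretreated cells, for live/dead staining, counts and shape on days 1 and 7. I'll run the width series with pretreated cells and book the instrument to follow the incubation.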